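A control that produces the measured response by itself makes a treatment look weaker. Psychologists inducing feelings of detachment meet this when controls watch a nature video alone in dim light. The video also causes detachment, narrowing the gap between groups, so reading an article makes a better comparison.

**Exercise**

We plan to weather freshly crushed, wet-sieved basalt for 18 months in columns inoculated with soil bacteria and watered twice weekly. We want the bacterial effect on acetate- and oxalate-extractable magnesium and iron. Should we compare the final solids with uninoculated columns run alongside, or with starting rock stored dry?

**Solution**

Stored rock corresponds to the video: it seems neutral but generates the response, probably because fresh fractures and fines dissolve in the extractants. Leaching wears that contribution away, so subtracting it understates what forms, and the bacteria could appear to do nothing. Here, unusually, it is leaving the control alone that causes trouble.

Even well-washed crushed basalt can yield more than it does after 20 months of weathering. The subtraction can turn negative and does not measure secondary phases. Choose replicated uninoculated columns, leached for the same 18 months, and extract all solids identically. List initial and final amounts as acetate-extractable and oxalate-extractable pools, and report inoculated minus uninoculated as a relative effect.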